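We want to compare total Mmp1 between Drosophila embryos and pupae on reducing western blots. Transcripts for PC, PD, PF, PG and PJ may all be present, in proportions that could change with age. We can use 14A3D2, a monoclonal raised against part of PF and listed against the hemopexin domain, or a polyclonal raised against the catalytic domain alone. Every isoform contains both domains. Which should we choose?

Most people would choose the monoclonal by its label. But signal is the sum of each isoform's amount multiplied by its detectability, so tracking the total requires seeing every isoform.

Grouping identical proteins merges PD, PG and PF into one term. The immunogen extends into a spliced tail, so aligning against all of it leaves PC and PJ uncertain. Only separate expression settles such partial matches, and 14A3D2 detects PC but misses PJ. Thus:

Signal = a × (PD + PF + PG) + b × PC + 0 × PJ,

where a and b are positive response factors. PJ can change invisibly, so choose the polyclonal.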